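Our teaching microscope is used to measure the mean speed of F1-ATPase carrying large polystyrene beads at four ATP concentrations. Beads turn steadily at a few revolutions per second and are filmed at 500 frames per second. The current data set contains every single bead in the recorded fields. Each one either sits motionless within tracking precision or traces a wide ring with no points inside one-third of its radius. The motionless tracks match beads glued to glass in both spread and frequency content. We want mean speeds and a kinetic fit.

Population speeds come out low when real rotors are discarded for looking like blobs, or when noisy positions cross the orbit's center and turns go uncounted. Such data need selection and measurement from the directional power spectrum of x + iy. Here every moving bead has an empty-centered ring, and the rest behave like fixed beads. Ordinary angle tracking is appropriate.

1. Include all the rings. They make up the entire rotating population in these fields, so keeping them favors no slow subset.
2. Fit each orbit's center (x0, y0), because angles must be measured about the rotation axis.
3. Calculate atan2(y − y0, x − x0) in each frame and unwrap it. Frequent sampling and an empty center make the turn count unambiguous.
4. Fit angle in radians against time and divide the slope by 2π. Rotation is steady, so one slope gives the bead's revolutions per second.
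5. Average at each concentration and fit the Michaelis-Menten equation. Report bead size with the result, because the load affects the maximum speed.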